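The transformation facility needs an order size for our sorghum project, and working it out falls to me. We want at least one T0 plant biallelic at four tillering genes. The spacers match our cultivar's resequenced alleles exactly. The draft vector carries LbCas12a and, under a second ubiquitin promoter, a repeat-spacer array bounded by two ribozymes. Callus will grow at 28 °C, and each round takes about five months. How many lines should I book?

Mismatches between cultivar and reference would be most people's first concern, but resequencing has dealt with those. What bothers me is that my calculation needs a success rate, and all I have is an account of why the design ought to function. Assemblies that are equally plausible can succeed at very different frequencies, and any optimism passes straight into the sample size.

I'd be assuming that because Cas12a can cut up its own array, a well-expressed array will edit nearly everything. In stable rice lines, this arrangement can give just a minority of complete knockouts. If sorghum behaves similarly, I would order too few and might lose five months. That is only a suspicion, since the effect is unexplained, varies among labs, and may change with species or cooler culture.

The construct therefore has to be settled before the main order. In rice, a dedicated Pol II cassette approaches complete biallelic editing only when each crRNA also has its own hammerhead and HDV ribozymes. I'll build that version with identical spacers and book at least 30 independent lines per design, because three apiece would reveal only gross failure. Amplicon sequencing will give me f, the fraction biallelic at all four sites. This round may supply our plant. Any further order will use the better design and at least ln(0.05)/ln(1-f) lines for a 95% chance, which means five if f is 0.5 and 29 if it is 0.1.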